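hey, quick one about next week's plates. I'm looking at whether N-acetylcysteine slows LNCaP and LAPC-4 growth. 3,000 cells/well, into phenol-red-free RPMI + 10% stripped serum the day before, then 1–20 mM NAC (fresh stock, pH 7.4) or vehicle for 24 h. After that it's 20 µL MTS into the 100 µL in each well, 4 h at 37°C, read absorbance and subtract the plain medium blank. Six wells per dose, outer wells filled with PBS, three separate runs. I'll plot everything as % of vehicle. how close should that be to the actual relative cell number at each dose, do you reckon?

Probably not close, especially at the higher doses. I'd expect it to overestimate cell number, possibly reading well above 100% of vehicle even if NAC is slowing growth.

The question with any MTS assay is whether something besides the cells can reduce the dye, and here something can. NAC is a thiol that converts MTS to coloured formazan on its own. You're adding the reagent straight into the treatment medium, so it gets four hours with millimolar reductant, against a fairly modest signal from 3,000 slow-growing cells in stripped serum. Some NAC will oxidise during the 24 hours, but you can't count on that clearing it. The plain medium blank contains no NAC, so the extra colour stays in your result and rises with dose, which is just the direction that would hide inhibition. Replicates will all share that bias.

The simplest fix is to count nuclei, or use a DNA stain such as CyQUANT after removing the medium. If you want to keep MTS, rinse and switch every well to fresh NAC-free medium first, gently, because LNCaP lift easily. Include cell-free wells at each NAC dose, handled identically, to confirm the background is gone. I wouldn't rely on subtracting those blanks without washing, as the background could dwarf the cell signal. NAC could also shift reducing activity per cell, so check vehicle and the top dose against direct counts before calling it cell number.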